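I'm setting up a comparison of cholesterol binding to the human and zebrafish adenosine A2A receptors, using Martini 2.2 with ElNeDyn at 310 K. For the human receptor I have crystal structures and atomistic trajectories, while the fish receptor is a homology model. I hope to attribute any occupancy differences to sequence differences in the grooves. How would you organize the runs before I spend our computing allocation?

Occupancy depends on side-chain orientation, which a backbone network does not secure. One aromatic turning wrongly toward the membrane could masquerade as a species difference, even with steady backbones and matching replicas. This is known from one position in monoamine transporters, so test whether it affects your receptors.

1. Run a pilot of a few microseconds for each. For bulky residues in and beside the grooves, monitor the distance x from outermost bead to core backbone against the mapped atomistic value x₀.

2. Flag lasting exposure to lipid. Call it artificial when crystal structures and atomistic trajectories agree on an inward pose. The fish model alone is weaker evidence.

3. For those residues only, add V = ½k(x − x₀)². Begin with k ≈ RT/σ², where σ is the atomistic standard deviation. A σ of 0.05 nm gives about 1000 kJ/mol/nm².

4. Start again from the inward pose and retain the restraint until production ends, treating equivalent positions consistently in both species.

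5. Verify the orientations, present restrained and unrestrained occupancies, and make sure remote sites hardly change before interpreting any species difference.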